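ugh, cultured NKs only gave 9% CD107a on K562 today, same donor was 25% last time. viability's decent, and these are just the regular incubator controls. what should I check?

Check the K562 first. Overgrown or recently thawed targets are a common reason for a drop like this, so compare their density and passage with last time. Use them in log phase, around 0.3 to 0.8 million/mL and over 90% viable, split the day before.

Next is the NK culture, since viable cells can still respond poorly. A longer gap since feeding, an old IL-2 or IL-15 aliquot, or a different culture day could all do it. Refeed overnight with fresh cytokine at your usual dose.

Then check the setup. Too few targets per NK cell lowers CD107a, so recount and match last time's ratio (1:1 is typical). Add the antibody at the start, spin briefly at about 100 g, add monensin after an hour, and run four to five hours in total.

Today's files may narrow it down. Compare the K562-to-NK event ratio, unstimulated background and gate position with the good run, and make sure CD56-dim targets or debris aren't diluting your NK gate.

For the repeat, test current and healthy borrowed K562 alongside no-target and PMA/ionomycin wells. Rescue by borrowed targets means you need a new thaw. Weak PMA points to staining or the NK cells, while strong PMA with both targets failing suggests poor priming or contact. A frozen reference PBMC batch in every run will help separate assay drift from bleed-to-bleed variation.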